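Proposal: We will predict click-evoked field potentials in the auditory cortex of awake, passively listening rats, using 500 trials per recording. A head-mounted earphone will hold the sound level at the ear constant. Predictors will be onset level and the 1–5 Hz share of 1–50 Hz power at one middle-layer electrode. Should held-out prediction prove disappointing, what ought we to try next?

Review: Head movements that change the stimulus would be the first suspect, but the earphone travels with the rat.

I would look instead at the spectral measure, which was defined in anesthetized animals and is being applied to waking ones. A measure tailored to one regime can be blind to distinctions in another, and a more elaborate model cannot restore them.

In awake mouse barrel cortex, this band misses about a third of what level and synchronization can predict, probably because waking states differ up to about 20 Hz. For rat auditory cortex that is only a suspicion. If it holds, a low score would lead you to underrate the influence of ongoing activity.

Test the numerator band before adding electrodes, which bring no benefit in the mouse case. Within each recording, use five-fold cross-validation on 70% of trials to search several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Do not simply adopt the typical barrel cortex optimum of 1–27 Hz. If the narrow band is at fault, the selected band should beat it on the remaining 30% by more than two resampling standard errors, with no prediction from shuffled trials.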